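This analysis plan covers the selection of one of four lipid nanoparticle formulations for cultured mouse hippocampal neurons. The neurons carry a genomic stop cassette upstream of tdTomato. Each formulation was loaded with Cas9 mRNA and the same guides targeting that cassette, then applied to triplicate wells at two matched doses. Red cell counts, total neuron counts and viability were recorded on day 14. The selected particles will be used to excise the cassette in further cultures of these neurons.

Rank the formulations by the mean fraction of neurons that are tdTomato-positive, separately at each dose. For each well, divide red neurons by total neurons, then average the three wells and report their spread.

Fluorescence is an unreliable basis for selection when it comes from a delivered reporter mRNA standing in for editing cargo. Particles that carry one short transcript well may do poorly with a long Cas9 transcript and its guides. Here, every particle preparation already contained the intended editing cargo, and a neuron turns red because the intended edit occurred. The fluorescence ranking can therefore be used directly, without a second selection screen.

Express each comparison as a ratio of mean positive fractions, and show viability beside it. If the higher dose brings several candidates to a plateau, use the lower dose to separate them. Advance the highest-ranking formulation that leaves the neurons healthy, and confirm it with fresh particles and a new culture before a bulk purchase. Resolve differences within batch variation on toxicity and price.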